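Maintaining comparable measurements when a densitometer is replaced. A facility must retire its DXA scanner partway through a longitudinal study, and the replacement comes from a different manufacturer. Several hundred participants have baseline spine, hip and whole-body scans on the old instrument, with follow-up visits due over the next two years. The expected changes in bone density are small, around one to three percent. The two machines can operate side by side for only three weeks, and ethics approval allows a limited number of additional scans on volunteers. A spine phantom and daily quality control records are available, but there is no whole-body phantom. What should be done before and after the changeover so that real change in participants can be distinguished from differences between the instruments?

Cross-calibrate on people during the overlap, because manufacturers' differences can exceed the expected change and a spine phantom cannot correct hip or whole-body results.

Before the changeover:

- Scan at least 30 volunteers, ideally 50 or more, spanning the cohort's BMD and body size. Measure all three sites once on the old machine and twice on the new, with repositioning, preferably on one day.
- Use study participants where approval allows, and move due visits into the overlap. Paired scans close their old series and start a new baseline.
- Scan the phantom at least ten times on each machine, and archive raw scans, analysis software and quality control records.

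Afterwards:

- Derive conversions for each site and body composition measure by Deming regression, checking Bland-Altman plots for bias related to BMD or size. Published standardized BMD equations are only a fallback for spine and hip.
- Continue daily phantom scans, fix the software version, and use repeat scans of a stable volunteer or a borrowed phantom to monitor whole-body drift.
- Carry calibration uncertainty into the analysis, since it does not average away across participants.

Judge individual change against the generalized least significant change, which will often exceed one to three percent. Group comparisons remain feasible, especially if groups are balanced across scanners. Confirm them with a sensitivity analysis using only same-machine intervals.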